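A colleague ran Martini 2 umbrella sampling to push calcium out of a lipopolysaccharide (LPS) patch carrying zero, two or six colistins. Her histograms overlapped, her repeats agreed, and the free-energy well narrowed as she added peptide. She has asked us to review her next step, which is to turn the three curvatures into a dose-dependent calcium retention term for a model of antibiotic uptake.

The retention term could have the wrong sign. In Martini 2, calcium loss can freeze nearby sugars, ions and water, and colistin brings this on at milder depletion. Repeats may agree because they all froze.

She should first map calcium, core sugar and headgroup water densities in every window, averaged over equal times, and plot phosphate root mean square fluctuations against depletion. Sharp water spots with fluctuations below those of the unbiased, peptide-free membrane mark freezing. Only ranges mobile at all three doses should inform her model. If narrowing tracks freezing, she cannot attribute it to retention.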